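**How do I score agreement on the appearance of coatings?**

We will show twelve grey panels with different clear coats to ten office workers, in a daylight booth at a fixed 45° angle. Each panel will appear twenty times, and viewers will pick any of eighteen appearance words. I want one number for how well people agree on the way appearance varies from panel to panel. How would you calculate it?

**Best answer**

Think of each observer as drawing a map on axes of their own choosing. Two maps can have the same layout while their coordinates look unrelated, simply because the axes differ. The separations between points, however, survive a swap of axes.

Your panels are the points, and the words that a viewer favours are the axes. One viewer may spread the panels from "matt" to "glossy", and another spread them identically from "dull" to "polished". Comparing coordinates would suggest that they see the coatings differently. I can't tell you how far office workers diverge in this way, so keep a word-level figure for comparison.

Don't make it your headline number, though. It can badly understate agreement on how appearance changes, and subtracting word baselines only moves each map's origin, leaving the axes mismatched. Correlate the separations instead.

Start with a panel-by-word table of selection proportions for each viewer. Run principal component analysis on each table separately, with columns centred but not standardised, and retain components explaining 95% of the variance. From the scores, compute Euclidean distances between panels, and keep the 66 values on one side of the diagonal. Calculate Pearson's r between those lists for all 45 pairs of viewers, and use the mean as your number.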